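A mutant that makes none of a metabolite in culture is not necessarily unable to make it. Deleting an early biosynthetic step leaves the later steps in place. If a phenotype persists in soil, on a host or in a community, that deletion alone cannot rule the metabolite out.

In Pseudomonas protegens, PhlD makes phloroglucinol, which PhlA and its partners convert to the antibiotic DAPG. A mutant lacking the global activator GacA makes no detectable DAPG in culture, yet reduces Aphanomyces root rot in potted peas. Also deleting phlD leaves protection similar, whereas deleting phlA weakens it. Testing only phlD would lead you to dismiss the pathway.

On agar, losing GacA cuts off the phloroglucinol supply but leaves enough activity to convert it. Added phloroglucinol restores DAPG production and pathogen inhibition, and this rescue needs phlA but not phlD. The starting substrate, malonyl-CoA, does not restore inhibition.

In pots, one possible explanation is that the bacteria make DAPG from phloroglucinol in their surroundings. Alternatively, protection is independent of DAPG, and the strain lacking phlA colonizes poorly or carries a second mutation.

Before dismissing a metabolite:

1. Identify intermediates that could enter from outside, and block a later step by in-frame deletion, in the same background. Follow reaction order, not gene order: phlA comes first in its cluster.
2. Compare the parent, early-step deletion and late-step deletion in the real environment.
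3. Culture all three with a non-inhibitory dose of the intermediate, including solvent and intermediate-only controls. Measure both activity and product. Phloroglucinol works at 50 µg/mL in potato dextrose agar. If the intermediate is unknown, wild-type culture extract diluted until inactive alone is workable for testing activity, but can carry over product.

If feeding restores production, that mutant cannot exclude the metabolite. Failed rescue makes bypass less likely, though uptake and expression may differ outside culture.

If only the late-step deletion weakens the phenotype, and feeding rescues the early-step deletion but not the late one, suspect an external precursor. Check by complementing the late-step deletion, comparing colonization and measuring both compounds in the environment. If both deletions weaken the phenotype, internal synthesis is likely. If neither does, the strain's own production is probably dispensable there.

This pattern is known for one strain lacking GacA, in pasteurized greenhouse mix. It isn't established with GacA intact, in field soil or for other pathways, so check there too. Bypass needs an available intermediate and working later steps.

With only an early-step deletion and an unchanged phenotype, report the metabolite's role as unresolved, and test a late-step deletion.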